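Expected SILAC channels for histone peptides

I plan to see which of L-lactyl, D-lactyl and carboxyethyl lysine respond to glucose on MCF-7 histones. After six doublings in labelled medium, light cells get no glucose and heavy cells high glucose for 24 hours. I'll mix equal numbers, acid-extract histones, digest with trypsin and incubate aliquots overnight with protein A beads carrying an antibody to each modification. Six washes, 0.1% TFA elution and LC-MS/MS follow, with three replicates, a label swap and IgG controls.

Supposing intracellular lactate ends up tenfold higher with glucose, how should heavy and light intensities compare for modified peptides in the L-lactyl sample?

Your light cells lose most of their glycolytic flux soon after glucose is withdrawn. Their lactate falls, they lean on glutamine, and deacylases keep removing histone lactyl groups while fewer are added. The heavy cells keep making L-lactate and supplying the modification. Twenty-four hours allows plenty of time for these marks to diverge. Six doublings have already labelled roughly 98% of the protein, and the label is in the amino acids, so both old and new histones report which culture they came from.

The vulnerable moment is harvest. While heavy cells sit in glucose-free buffer being counted, they export lactate within minutes and could begin losing the difference. The covalent marks decay more slowly than the free metabolite, though, so erasing it would take a prolonged warm wait. Ordinary prompt, cold handling should preserve it, and acid stops the enzymes. From then on, the heavy and light forms of each peptide experience the same digestion, binding and washes.

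Poor capture by the D-lactyl or carboxyethyl antibodies could make those modifications seem absent, so an empty result there would not prove absence. It cannot alter the ratio in your separate L-lactyl aliquot, however. Even weak capture by the L-lactyl antibody would reduce both channels equally.

You should therefore see heavy intensities above light for most L-lactyl histone peptides, with the direction reversing in the label swap. As a rough expectation, responsive sites will rise twofold to severalfold, with some changing little. Tenfold more lactate need not give tenfold more modification, because donor formation, transfer and removal all shape each site's response. Unmodified histone peptides in the input should sit near 1:1, and you can use them to correct any mixing imbalance.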